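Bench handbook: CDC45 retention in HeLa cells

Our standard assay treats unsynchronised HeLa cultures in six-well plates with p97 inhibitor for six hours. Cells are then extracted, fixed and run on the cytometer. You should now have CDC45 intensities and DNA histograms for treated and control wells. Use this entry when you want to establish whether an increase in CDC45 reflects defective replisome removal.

1. Pulse spare wells with 10 µM EdU for 20 minutes before dosing. The inhibitor seems to halt all phases simultaneously, which histograms alone would miss.
2. Fix one well to record the starting point.
3. Wash the others to end labelling, then add inhibitor or vehicle.
4. Sample midway, at six hours and when controls finish replicating, to reveal movement.
5. Score undivided EdU-positive cells as (mean DNA − G1 peak)/(G2 peak − G1 peak). Controls should approach 1.
6. If treated cells fall behind, withhold the unloading claim, because stalled forks also carry CDC45.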